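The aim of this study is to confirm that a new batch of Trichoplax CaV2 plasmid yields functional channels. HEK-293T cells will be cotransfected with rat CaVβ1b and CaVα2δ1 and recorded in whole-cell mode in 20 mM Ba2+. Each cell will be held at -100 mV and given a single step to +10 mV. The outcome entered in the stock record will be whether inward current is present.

Recordings will use an ordinary voltage step. In these cells, Trichoplax CaV2 loses Ba2+ current from one pulse to the next, which matters when responses from different points in a series are compared, as in a current-voltage curve. Such work calls for 50 ms at -200 mV ahead of each test step. Here, each cell contributes only its first response, and a loss on later pulses cannot alter whether that response contained inward current. No prepulse is needed.

Each trace will be measured relative to its baseline at the holding potential. After allowing for leak and the capacitive transient, the analyst will look for voltage-activated inward current during the depolarization and score the cell as positive or negative. Recordings that fail the laboratory's usual seal and access criteria will be excluded. The record will list the number of cells scored, the number positive, and a representative trace.

The batch will be released for use if transfected cells show clear inward current on that step.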